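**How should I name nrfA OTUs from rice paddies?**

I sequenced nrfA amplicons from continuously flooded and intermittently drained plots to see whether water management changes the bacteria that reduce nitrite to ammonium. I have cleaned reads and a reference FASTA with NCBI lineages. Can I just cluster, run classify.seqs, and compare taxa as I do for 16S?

**Best answer**

Change your taxonomy file first. Similar nrfA sequences occur in different phyla, so ordinary lineages divide the bootstrap support and can strand many OTUs at Bacteria.

Assign each reference sequence to a published nrfA clade using a protein tree, then attach that clade to all six ranks, from `CladeX_Bacteria` through `CladeX_Genus`. Now classify.seqs can recognize the clade even when the host is doubtful. Report both as far as support allows.

Also, use OptiClust, starting at 97%. Greedy clustering can lump distinct variants, coarsening names and hiding your drainage effect.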